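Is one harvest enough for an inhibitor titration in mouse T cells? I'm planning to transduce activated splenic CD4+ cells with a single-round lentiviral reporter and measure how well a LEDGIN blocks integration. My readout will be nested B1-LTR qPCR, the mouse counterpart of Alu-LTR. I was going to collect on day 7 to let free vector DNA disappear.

Collect on day 3 too. In activated human primary T cells, untreated HIV reporter copies plunge between days 3 and 7 but hold with the LEDGIN CX014442 above its IC50, so waiting hides inhibition. That isn't established in mice, so check your own cultures.

Divide background-corrected day 7 copies per cell by the day 3 value for vehicle and every dose. If the ratios match and signals exceed background, day 7 is fine. If they shift with dose, use day 3 as your best available estimate and show both curves.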